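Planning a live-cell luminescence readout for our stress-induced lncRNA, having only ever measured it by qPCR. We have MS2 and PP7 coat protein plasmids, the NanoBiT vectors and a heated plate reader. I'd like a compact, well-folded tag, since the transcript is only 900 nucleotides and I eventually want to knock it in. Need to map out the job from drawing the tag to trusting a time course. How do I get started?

Start by drawing one MS2 and one PP7 hairpin on a three-way junction closed by a stable stem, aiming for under 100 nucleotides. Make about six spacer variants, starting short and spanning 20 nucleotides, in both hairpin orders. In a rigid junction, a half turn from the best orientation can kill signal despite flexible protein linkers, while a full turn can partly restore it. Allow roughly 33 degrees per added base pair (two nucleotides in a self-pairing spacer), though junctions differ, so let the screen decide. Fold each within the full lncRNA in RNAfold, avoiding conserved regions, splice sites and end-processing signals.

Screen them on plasmids with SmBiT on one coat protein and LgBiT on the other, trying both pairings at about 5 to 25 ng of each per well in a white 96-well plate. Low expression usually gives the best contrast. Include untagged and single-hairpin controls, and make sure the fusions reach your RNA's compartment.

Before knocking in, estimate copies per cell by calibrated qPCR and test the winner at that level, since abundance is your biggest risk. If it's too dim, try two to four tag copies. At only a few transcripts per cell, smFISH on timed samples is the better choice.

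Then make a stable sensor line, knock in the tag, and confirm in two or three clones that induction, half-life and localisation match the parental cells, because bound coat proteins can stabilise RNA.

For time courses, use Endurazine in HEPES-buffered medium at 37 °C, equilibrate for about two hours, and read every 10 minutes. Run untagged sensor cells and a constitutive NanoLuc control through the same stress, which can itself alter light output. Trust the curve once both its rise and fall track parallel qPCR.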